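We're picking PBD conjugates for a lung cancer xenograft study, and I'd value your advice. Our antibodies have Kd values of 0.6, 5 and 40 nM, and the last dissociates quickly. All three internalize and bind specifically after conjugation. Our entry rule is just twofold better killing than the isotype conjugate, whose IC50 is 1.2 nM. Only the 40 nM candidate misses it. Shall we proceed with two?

Viability assays reveal targeting only if the antibody binds before background killing takes over. At your isotype's IC50, the weakest candidate's occupancy is about 1.2/(1.2 + 40), or 3%, so its miss is uninformative. It could still win in vivo through deeper penetration and slower clearance.

Advance all three on their binding and internalization. Dose them and the isotype equimolarly at matched loading, stepping down threefold until they separate. Follow blood levels for at least three weeks and regrowth for six to seven. Evidence favoring moderate binders is limited, so let durable low-dose control and tolerability decide.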